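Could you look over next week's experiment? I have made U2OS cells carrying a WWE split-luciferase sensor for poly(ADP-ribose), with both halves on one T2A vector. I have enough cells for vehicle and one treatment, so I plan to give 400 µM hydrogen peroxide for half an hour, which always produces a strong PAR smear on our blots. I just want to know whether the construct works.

Use 25 µM instead. At half an hour, this sensor's output climbs between roughly 12.5 and 50 µM and is suppressed beyond that. Your 400 µM test could persuade you to discard a sound construct, whereas 25 µM leaves some margin.

If you can, prepare a companion line from the same vector with R163A in the N-terminal fragment's WWE domain. That mutation prevents PAR binding, so it shows what peroxide does to the readout itself.

Plate eight wells per condition at 10,000 cells each the day before. After treatment, swap in medium with 150 µg/mL D-luciferin, wait four minutes, and measure. Calculate mean treated light over mean vehicle light separately for each line. You want the sensor above one and the mutant near one. If both drop, suspect interference and reduce the peroxide.

Once you have more cells, run doublings from about 3 to 200 µM, because the ceiling is known from only one line and could shift with your medium or density. Then verify that PARP inhibition weakens the response and PARG inhibition strengthens it.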